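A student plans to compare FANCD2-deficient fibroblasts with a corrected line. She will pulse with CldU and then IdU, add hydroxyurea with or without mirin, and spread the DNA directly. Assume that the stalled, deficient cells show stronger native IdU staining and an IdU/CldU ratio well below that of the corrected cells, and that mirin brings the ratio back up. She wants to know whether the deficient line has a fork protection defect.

Start by checking whether the directly spread tracts get shorter, since that decides whether the ordinary assay is enough.

**Question 1. Does the stronger staining call for a different fibre preparation?**

It does not. Extra preparations are called for when nascent single-stranded DNA increases and the tracts remain full length. That happens in MRC5SV40 fibroblasts given hydroxyurea and a RAD52 inhibitor, where an S1 nuclease protocol uncovers shortening. Faced with that pattern, she would run direct spreads, a mock digest and an S1 digest together. Her ratio, however, falls on direct spreads and recovers with mirin. Her two readouts agree, and the loss is already measurable.

**Question 2. How should she carry out the measurement?**

She should give both lines equal pulses of the two analogues, wash out the label and stall the cells with either 50 µM mirin or vehicle. She should harvest all cultures at the same time, before double-strand breaks accumulate. Next she lyses the cells on slides, tilts the slides to spread the DNA, and fixes, denatures and immunostains it. Working from coded images, she measures well-separated fibres with adjoining CldU and IdU tracts and divides each IdU length by its CldU length. Finally, she takes a median for each culture and compares the conditions across independent repeats.

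**Question 3. What should she conclude from the assumed result?**

The second label marks the DNA nearest the stalled fork, so a reduced ratio indicates loss of the newest DNA. The higher ratio in corrected cells ties that loss to FANCD2 deficiency, and recovery with mirin supports a role for MRE11. Whatever an S1 digest might additionally cut, it would not undo those observations. She should use her conventional spreads and report an MRE11-dependent fork protection defect.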